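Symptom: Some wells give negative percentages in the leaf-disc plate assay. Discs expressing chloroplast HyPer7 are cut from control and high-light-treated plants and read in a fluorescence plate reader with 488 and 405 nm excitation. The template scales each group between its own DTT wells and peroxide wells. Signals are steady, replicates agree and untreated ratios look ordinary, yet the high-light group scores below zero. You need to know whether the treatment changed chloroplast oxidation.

Suspect the DTT wells. A negative score means they read higher than untreated tissue. DTT can oxidise HyPer7 when redox balance is altered, probably through peroxide production, whatever instrument reads it. This is known from limited work on intact leaves, so confirm it in your discs.

1. Infiltrate each group with 10 mM DTT or mock, staggering wells so that all are read at three minutes. Discard any DTT reference that is not below mock.
2. Prepare discs co-expressing chloroplast-targeted ascorbate peroxidase (APX), plus enzyme-free controls. Keep DTT out of APX wells, where it can raise the ratio. Set Rmin from the single treatment giving the largest reproducible decrease.
3. Set Rmax with 10 mM peroxide at three minutes in discs without added APX, checking saturation over 0.1–10 mM.
4. Recalculate the index as 100 × (R − Rmin)/(Rmax − Rmin).

If no minimum is valid but maxima agree, apply untreated wild-type endpoints throughout and label them accordingly. If maxima disagree too, divide by the wild-type mock ratio. Do not clip negative scores to zero, and confirm any treatment effect in the raw ratios.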